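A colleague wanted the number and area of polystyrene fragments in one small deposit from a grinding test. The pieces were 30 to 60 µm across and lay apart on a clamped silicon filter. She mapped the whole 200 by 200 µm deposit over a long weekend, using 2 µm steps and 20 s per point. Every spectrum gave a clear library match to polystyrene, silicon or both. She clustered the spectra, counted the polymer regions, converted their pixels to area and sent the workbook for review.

Raman spectra get poorer towards the edge of a particle. When a map allows only a fraction of a second per point, rims and entire faint fragments can fall below the quality needed for assignment. The count then tends to be low and the area lower still. In that situation, outlines should come from a validated optical image, with one long central spectrum to identify each piece.

Here, however, every point received 20 s, as much as an individual identification would, and every spectrum was recognisable. There is no pool of weak, unassigned pixels in which polymer could have been lost. Her approach is sound, and she can finish it in the ordinary way.

1. Compare each cluster's mean spectrum with the references and label the polystyrene clusters. Use one stated rule for boundary pixels that show both polymer and silicon.
2. Join adjacent polystyrene pixels into regions, recording whether diagonal neighbours count as connected.
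3. Count the regions above the stated minimum size. The pieces lie apart, so merging is not a concern.
4. Multiply each region's pixel count by 4 µm², the area represented by one grid point, and add the results to obtain the total projected area.
5. Report both totals together with the step, exposure and boundary rule. She covered the entire deposit, so no scaling is required.

Experience with mapping losses varies between laboratories, and it is sensible for anyone using a map to confirm how their own instrument behaves. Laying the regions over the microscope's camera view and seeing whether the outlines agree takes only a few minutes.

I recommend accepting the analysis. She has no reason to remeasure the fragments one by one, adjust the figures upwards or describe them as probable underestimates.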